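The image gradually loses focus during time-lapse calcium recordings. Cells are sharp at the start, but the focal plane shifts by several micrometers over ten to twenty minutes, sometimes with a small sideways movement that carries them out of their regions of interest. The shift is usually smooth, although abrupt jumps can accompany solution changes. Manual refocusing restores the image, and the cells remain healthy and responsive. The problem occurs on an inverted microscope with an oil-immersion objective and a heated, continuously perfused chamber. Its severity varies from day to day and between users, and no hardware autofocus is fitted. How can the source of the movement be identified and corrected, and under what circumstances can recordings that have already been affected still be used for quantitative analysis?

Thermal drift is the likeliest cause, because immersion oil conducts heat from the chamber into the objective. The jumps suggest coverslip flexing as temperature or bath level changes, while loose mounting or taut tubing could explain differences between users.

To separate these, image beads stuck to a coverslip for twenty minutes with heating and perfusion off, then add heating, flow and solution switches in turn. Drift with everything off implicates the stage, focus drive or mounting, so secure the chamber, slacken the tubing and check focus tension. For heating drift, fit an objective heater, block drafts and equilibrate for 30 to 60 minutes with oil contact and flow. For jumps, match solution temperatures and flow rates, remove bubbles and steady the suction. Put these steps on a shared checklist. If drift persists, acquire small z-stacks or add autofocus.

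Sideways movement can be corrected by image registration, but focus loss in a single plane cannot. Keep segments in which the same structures remain visible and the shift is small relative to both cell and optical section thickness. Ratios tolerate modest defocus better than ΔF/F, and event timing and frequency survive better than amplitude, provided events remain detectable. Exclude frames around jumps, take a new baseline after refocusing, and reject responses that coincide with movement, applying the same criteria blind to treatment.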